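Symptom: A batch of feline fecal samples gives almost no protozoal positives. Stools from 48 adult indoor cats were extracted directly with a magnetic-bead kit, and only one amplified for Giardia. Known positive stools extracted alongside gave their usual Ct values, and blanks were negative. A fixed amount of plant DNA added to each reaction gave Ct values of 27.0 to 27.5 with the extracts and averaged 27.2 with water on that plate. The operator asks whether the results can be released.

Likely cause: Few of these cats are shedding detectable Giardia DNA.

Background: A low positive rate is suspect when fecal inhibitors pass through bead extraction, which can affect nearly a whole batch of cat samples. Added control DNA then amplifies later in extracts than in water. That situation justifies piloting a 2:1 chloroform:methanol wash of the feces and extracting the dried solids.

Check: Subtract the mean water Ct on the same plate from each extract's control Ct. A difference above 1 indicates inhibition, and one above 3 indicates strong inhibition. Here the differences run from −0.2 to 0.3, so every extract is within the acceptable range. The plant DNA cannot reveal losses during extraction, but the known positive stools behaved normally, and the blanks show no contamination.

Action: Release the results as one detected and 47 not detected. Keep the current extraction protocol, since solvent cleanup has no delay to correct. Include the usual comment that shedding can be intermittent, and continue running the same controls with future batches.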